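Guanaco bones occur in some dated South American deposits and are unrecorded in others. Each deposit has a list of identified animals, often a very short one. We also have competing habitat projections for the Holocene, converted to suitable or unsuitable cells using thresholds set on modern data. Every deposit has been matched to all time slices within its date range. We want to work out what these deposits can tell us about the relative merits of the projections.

The usual approach drops short lists to eliminate false absences, but overlooks that it also selects places. A list reflects local fauna, preservation and identification, so its length can covary with predicted suitability.

Let w be the fraction of absences dropped, and let R and P be the shares of rich and poor absences predicted suitable. Specificity starts at 1 − [(1−w)R + wP] and ends at 1 − R. Its change is therefore −w(R−P).

Define v, r and p correspondingly for presences. Sensitivity moves from (1−v)r + vp to r, gaining v(r−p). The true skill statistic is sensitivity plus specificity minus one, so:

ΔTSS = v(r−p) − w(R−P).

When rich deposits of both classes favour suitable cells, sensitivity rises, specificity falls, and TSS falls if the second term dominates. AUC can decline too, while increasing prevalence lifts precision. Expect this provisionally, since empirical support is sparse, and calculate both terms yourself.

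Filtering thus serves as a robustness test. Score all deposits, then increase minimum richness singly to five or ten, stopping before either class becomes scarce. Report counts and prevalence, and check whether the projections keep their order within every cutoff.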